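Why would two yeast cultures at steady state behave differently? I have been reading that protein-producing yeast held longer in slow continuous culture can need more sugar and survive less well once growth is nearly stopped. Nobody knows why. Evidently, meeting a criterion of readiness doesn't make cells with different pasts interchangeable.

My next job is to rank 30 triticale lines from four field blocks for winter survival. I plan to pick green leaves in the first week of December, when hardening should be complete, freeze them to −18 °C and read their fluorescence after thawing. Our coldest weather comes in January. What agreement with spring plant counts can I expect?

"Hardened" is my version of "steady state", a label that hides how the material spent its time. The field is my holding vessel, and the freezer is my shift to near-starvation. Having met little frost, these leaves will probably rank the lines poorly, and I might drop good ones.

The yeast can't tell me which way to move, since it suffers from waiting. In triticale, prediction improves after prolonged natural frost, possibly because leaf membranes only then reflect the whole plant's hardiness.

So I will pick ten undamaged leaves per line in February, before growth resumes. Without waiting for spring counts, I can check that reaction-centre density, trapping and electron transport per cross-section all fall as dissipation rises across lines. If any doesn't, I will sample again later.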